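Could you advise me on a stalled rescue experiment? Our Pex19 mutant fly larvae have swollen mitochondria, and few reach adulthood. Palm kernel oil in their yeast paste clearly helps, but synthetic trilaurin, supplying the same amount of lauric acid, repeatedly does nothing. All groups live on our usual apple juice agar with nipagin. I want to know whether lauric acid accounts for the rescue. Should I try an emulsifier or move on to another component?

Before doing either, test the nipagin in your agar. It can harm mitochondria, and together with a mildly toxic synthetic fat it could erase the entire benefit. The oil may carry no such extra burden, so its success on the same plates does not clear the medium.

Pour agar with and without nipagin, and check that the paste contains none. On each, give mutants and healthy controls plain paste, trilaurin or oil, keeping dose and delivery unchanged. Start with at least five fresh plates of 25 first-instar larvae per condition, and record microbial growth.

For each agar, subtract survival on plain paste from survival on trilaurin. The benefit without nipagin minus the benefit with it estimates masking. Calculate its confidence interval with plates as replicates. Even a slight loss of healthy flies on trilaurin suggests adverse effects.

If trilaurin beats plain paste without nipagin, it is sufficient under those conditions, and you can compare its effect with the oil's. Otherwise, examine purity, dose, uptake and combinations. Evidence for masking comes from one mutant, but checking is cheap.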